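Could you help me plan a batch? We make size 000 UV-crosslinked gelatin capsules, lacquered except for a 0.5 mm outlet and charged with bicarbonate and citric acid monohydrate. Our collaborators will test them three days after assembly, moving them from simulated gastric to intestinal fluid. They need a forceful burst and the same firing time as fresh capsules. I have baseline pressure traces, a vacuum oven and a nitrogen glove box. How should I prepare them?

Your timing requirement calls for dried acid, so you must also protect the outlet. Drying removes water that helps generate gas, and wet gelatin seems to lose strength during the longer wait. Unprotected, you could lose over half your burst pressure.

1. Vacuum-dry the acid at 55 °C for three nights.
2. Mix, fill and seal at 15–19% relative humidity, because dried acid alone will not prevent deterioration.
3. Substitute a more water-permeable polyurethane for the lacquer beside the powder. This helps only together with step 4.
4. Dip the body and outlet three times in 7% enteric polymer in ethanol, choosing one that dissolves above pH 5.5. This is the crucial step, and should roughly double to quadruple the pressure.
5. Heat-seal in foil inside the glove box, and keep at room temperature without desiccant.
6. Have your collaborators allow 30 minutes in gastric fluid before transfer. An hour risks rupturing the shells.

Experience with this recipe is limited, so first check timing and absolute pressure on five fresh and five stored capsules.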